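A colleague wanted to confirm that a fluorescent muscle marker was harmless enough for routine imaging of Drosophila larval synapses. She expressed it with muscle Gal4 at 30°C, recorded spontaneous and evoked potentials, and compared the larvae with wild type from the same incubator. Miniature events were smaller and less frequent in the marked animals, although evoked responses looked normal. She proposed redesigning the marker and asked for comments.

The redesign is premature, because a muscle driver can produce this whole pattern. With warm rearing, minis can be about a third smaller and less than half as frequent, while extra release preserves the evoked response. Evidence covers few drivers, so she should measure hers.

She should rear heterozygous driver, marker-only, wild-type, and expressing larvae together, then calculate quantal content per junction as mean evoked divided by mean miniature amplitude. Driver versus wild type reveals the offset, and marker-only versus wild type reveals leak or insertion effects. Expressing larvae versus driver is the test of the marker.

If quantal size and content relative to the driver, m and q, are both near 1, the marker adds little. Reduced m with q ≈ 1/m means it causes a compensated impairment. A return to wild-type quantal content would not clear it, since that could mean compensation was lost.

Any apparent failure needs repeating at 25°C with expression checked, because heat itself limits compensation. If the marker is bright enough there, she should use that temperature routinely.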